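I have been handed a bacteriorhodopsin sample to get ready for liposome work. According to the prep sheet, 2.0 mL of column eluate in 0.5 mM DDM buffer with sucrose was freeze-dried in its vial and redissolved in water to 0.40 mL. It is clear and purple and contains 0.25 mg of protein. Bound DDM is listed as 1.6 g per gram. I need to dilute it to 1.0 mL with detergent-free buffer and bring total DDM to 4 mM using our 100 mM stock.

The first thing to settle is how the volume was reduced, because that decides whether detergent could leave. With a spin filter, I would need a retention factor for the particular device and starting concentration. Micelle mass against cutoff would not tell me, since dilute DDM slips through 50 kDa PES while building up over 50 kDa cellulose or 30 kDa PES.

This sample was freeze-dried and redissolved in the same vial. It never met a concentrator membrane, and DDM does not leave with the water vapour. I can use ordinary conservation of mass, and there is no filter behaviour to calibrate.

The volume fell fivefold, so the DDM contributed by the buffer rose from 0.5 to 2.5 mM. In 0.40 mL, that is 1.0 µmol, just as it was in the original eluate.

Next I count the detergent that came off the column attached to the protein, which is additional to the buffer's share. Multiplying 0.25 mg by 1.6 gives 0.40 mg. At about 511 g/mol, that is 0.78 µmol, so the vial holds 1.78 µmol altogether.

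Adding 0.60 mL of detergent-free buffer changes the volume but leaves that amount alone. For the top-up I use:

stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

That is (4 × 1.0 − 1.78) / (100 − 4) = 0.023 mL, so I need 23 µL.

Working backwards, the stock supplies 2.3 µmol, bringing the total to 4.08 µmol in 1.023 mL. That is 4.0 mM, as required. The clear solution gives me no reason to think anything remains undissolved.

I will add the buffer and stock directly to the vial, mix gently, and note on the prep sheet that the salts and sucrose are now at about twice their column concentrations.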